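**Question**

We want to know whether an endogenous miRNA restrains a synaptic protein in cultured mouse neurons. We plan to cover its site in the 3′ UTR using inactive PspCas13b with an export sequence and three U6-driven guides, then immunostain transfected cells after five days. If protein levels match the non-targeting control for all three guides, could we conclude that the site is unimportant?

**Best answer**

Your inference assumes that something transcribed in one compartment turns up in another. Production doesn't ensure that, and a reagent that never arrives gives the same flat result as a target that doesn't matter. Plant biologists meet this when a protein headed for internal chloroplast membranes halts in the fluid around them in dark-kept cells, probably because insertion depends on a gradient generated by light.

In human cell lines, U6 guides are largely confined to the nucleus even with cytoplasmic Cas13. If neurons behave likewise, all three guides would share that handicap, and you could overlook real regulation. So no, you couldn't.

Try the same spacers in a modified U1 cassette, which yields capped, exported guides in human cells. Use the roughly 400 bp U1 promoter and an initial adenosine, drop the snRNA body with its Sm site and stem-loop 4, and preserve the native downstream region and 3′ box. Neurons and protection from endogenous miRNAs are untested, so validate the spacers with active Cas13. Then look for cytoplasmic guide by RNA FISH, with the protein co-expressed, before interpreting a negative.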